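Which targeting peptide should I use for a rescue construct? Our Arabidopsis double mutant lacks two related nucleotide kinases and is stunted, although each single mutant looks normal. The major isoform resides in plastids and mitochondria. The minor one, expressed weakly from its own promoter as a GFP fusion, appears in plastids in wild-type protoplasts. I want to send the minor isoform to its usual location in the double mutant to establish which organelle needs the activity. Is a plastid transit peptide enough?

The usual approach is to design the rescue from wild-type images, but those may omit the organelle you need. A scarce isoform can escape detection in one compartment while its abundant, redundant paralog is present, even at high laser power.

Settle the locations first. Transfect your native-promoter fusion into wild type and a verified single knockout of the major isoform, side by side. Add a strong-promoter fusion in wild type as a second test. After about 24 hours, compare genotypes at matched settings, scoring mitochondrial dye overlap in single sections. Use dye-only cells of each genotype for background and the tagged major isoform as a positive control.

Mitochondrial signal in both tests supports dual targeting, while signal from overexpression alone could be an artifact. If it appears, build plastid-only and mitochondria-only rescue constructs, and test them separately and together against the unmodified gene. Support for this imaging strategy is still narrow, and it cannot give wild-type amounts, so those rescues also provide an independent check.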